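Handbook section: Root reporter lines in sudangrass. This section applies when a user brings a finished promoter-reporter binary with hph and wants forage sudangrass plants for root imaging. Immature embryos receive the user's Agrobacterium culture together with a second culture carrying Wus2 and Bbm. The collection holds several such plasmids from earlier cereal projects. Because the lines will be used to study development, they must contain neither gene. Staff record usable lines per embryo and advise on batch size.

1. **Read the helper map and confirm that PLTP drives both Wus2 and Bbm.** This choice can decide whether you recover anything. Reporter-only cells regenerate with the aid of WUS made in nearby cells, so its expression must be strong. The familiar Axig1:Wus2 cassette suits constructs where trait and morphogenes share a T-DNA, but it is weak and may give no lines here, even beside PLTP:Bbm. The evidence is slim, so compare matched helpers if you need certainty.

2. **Size the batch.** Divide the lines required by 0.10 and double the result to cover variation. This rate is borrowed from grain sorghum, as are the conditions below, so replace it with your own as soon as possible.

3. **Prepare the cultures.** Use thymidine-auxotrophic LBA4404 with an accessory virulence plasmid, which limits overgrowth and aids delivery. Adjust each to OD550 0.7 with 200 µM acetosyringone and 0.005% Silwet. Combine nine volumes of reporter with one of helper so that most recipient cells get only the reporter.

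4. **Infect 1.5–2 mm embryos for five minutes.** Treat some with each culture alone, to reveal unaided regeneration and any leakiness in selection.

5. **Co-cultivate for seven dark days at 24°C, then rest for seven days.** This lets somatic embryos begin forming before selection.

6. **Mature on 20 mg/L hygromycin until shoots form, then root without selection.** The antibiotic favours cells with the user's construct.

7. **Test for the reporter, hph and morphogenes by PCR.** Selection cannot guarantee a clean plant. Discard escapes, perhaps a fifth of regenerants, and morphogene carriers, up to about half of the positives.

8. **Resolve siblings by adaptor-ligation PCR of T-DNA junctions.** Include wild type to expose background bands. One embryo can give both clones and distinct events, so record only distinct events per embryo.

9. **Return to step 1 if delivery is good but reporter-bearing shoots never form.** Early fluorescence does not show that WUS is adequate, and a larger batch will not correct a shortage.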